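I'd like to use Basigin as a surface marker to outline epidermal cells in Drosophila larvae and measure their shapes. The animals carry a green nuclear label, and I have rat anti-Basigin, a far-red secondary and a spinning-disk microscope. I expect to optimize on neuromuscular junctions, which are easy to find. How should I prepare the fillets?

Bleed-through is the usual concern, but green and far-red are comfortably separated. I'd think harder about optimizing on one structure to image another, because a protein's surroundings determine whether antibodies can get at it. Bright HIV-1 capsids in the cytoplasm say nothing about nuclear ones, which are cloaked by a host protein.

Your junctions would similarly endorse a conventional fix-first protocol that leaves the epidermis unstained, and you would discard a potentially useful marker. Fixation may conceal the epitope, though the cause is unsettled.

Dissect, then immediately apply the primary at 1:100 in detergent-free saline for 15 minutes at room temperature. Wash three times for 3 minutes in PBS before an 18-minute fixation in 4% paraformaldehyde. Block and add secondary in Tween-20, trying 0.3%, and keep Triton X-100 out. Do your optimizing on the epidermal outlines.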